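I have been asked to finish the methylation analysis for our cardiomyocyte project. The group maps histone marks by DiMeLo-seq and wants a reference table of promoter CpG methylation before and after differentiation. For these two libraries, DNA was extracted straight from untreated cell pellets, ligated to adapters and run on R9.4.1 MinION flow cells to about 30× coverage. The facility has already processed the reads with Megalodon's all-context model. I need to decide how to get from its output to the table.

Do these reads need calling again? That model loses CpG accuracy when enzymatically added 6mA lies near the CpGs and disturbs the current. With Hia5-labelled material, I would therefore switch to Nanopolish or nanoHiMe. These libraries came straight from untreated cells, however, and never met an adenine methyltransferase. Megalodon performs well on such DNA, so the facility's calls can stand.

I will keep the confident CpG calls, apply our usual coverage filter and tabulate the methylated fraction for each promoter at both stages.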